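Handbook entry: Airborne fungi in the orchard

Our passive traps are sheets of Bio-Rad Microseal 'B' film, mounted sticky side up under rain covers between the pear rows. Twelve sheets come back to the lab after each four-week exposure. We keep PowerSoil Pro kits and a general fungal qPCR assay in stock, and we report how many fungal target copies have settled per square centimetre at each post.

Put the film itself into the bead tube. Soaking it in acetone or ethanol and extracting the dried residue can cost the whole qPCR signal, whereas beaten film yields about as much DNA as spores pipetted straight in.

1. Cut several 3 × 1 cm pieces per sheet, because spores can settle unevenly.
2. Fold each loosely, with only its edges touching, so that beads can strike the adhesive.
3. Give each piece its own PowerSoil Pro bead tube and 800 µL of lysis buffer, so that spores break open wherever they are stuck.
4. Beat at 4.5 m/s for three 45-second cycles with 15-second pauses. Run two sets, icing after each to limit heating.
5. Complete the kit protocol, eluting in about 36 µL to keep the DNA concentrated.
6. Multiply copies per reaction by elution volume over template volume, then divide by 3 cm² to obtain deposition.

Check recovery against equal spore aliquots without film, using spiked film and blanks, since few spore types have been validated. Recheck before changing adhesive, which must survive beating. Carbon tape sheds clumps and can give no signal.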